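Sharp peaks from proteins sprayed in ammonium acetate say little about how well those proteins are working. When mass spectrometry is used to watch enzymes build iron-sulfur clusters, this customary buffer slows the reaction, possibly by competing for iron or a substrate site. Ammonium formate inhibits less. More generally, a chemical included in bulk for one purpose brings all its other properties along.

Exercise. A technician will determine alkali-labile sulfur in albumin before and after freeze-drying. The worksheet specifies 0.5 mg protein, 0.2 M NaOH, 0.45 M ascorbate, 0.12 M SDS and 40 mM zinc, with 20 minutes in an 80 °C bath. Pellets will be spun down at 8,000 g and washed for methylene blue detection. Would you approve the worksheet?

Solution. The mixture contains an assisting reagent in vast excess over the protein, with no tube to show what happens without it. At that ratio, even an inefficient side reaction can compete with the intended one.

Ascorbate corresponds to acetate, and a clear blue product would be no more reassuring than sharp peaks. Under these conditions ascorbate substantially depresses the sulfide yield, so both samples would read low. The cause is unknown, and we cannot assume that it involves competition for a metal.

Send the worksheet back. The spectrometrist has to find another buffer, whereas this reaction needs no reductant at all, so delete the ascorbate. Keep the SDS and zinc, adding both before heating, and change the alkali to about 0.2 M trisodium phosphate for closer replicates. Lengthen the incubation to 45 minutes at 95 °C. If the bath must stay at 80 °C, start with 60 minutes and establish the plateau with a time course.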